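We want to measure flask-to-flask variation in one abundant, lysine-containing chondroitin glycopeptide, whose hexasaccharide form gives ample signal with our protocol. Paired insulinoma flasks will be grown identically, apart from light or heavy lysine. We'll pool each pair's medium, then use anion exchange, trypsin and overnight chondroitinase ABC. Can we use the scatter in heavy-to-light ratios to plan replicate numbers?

An enzyme acting on a crude concentrate can be held back by whatever else was concentrated. Here, nucleic acids from the exchanger can inhibit chondroitinase and leave mostly octasaccharides. Measuring absolute amounts would call for a nuclease beforehand, or for counting longer remnants.

To distort your ratios, though, inhibition would have to affect the two flasks differently. You pool them first, so equivalent chains meet the same enzyme and inhibitors in one tube. Whatever fraction reaches the hexasaccharide applies to both labels and cancels, and you have signal to spare. Keep your protocol, take the standard deviation of the log ratios across independent pairs, and use it in your usual paired power calculation.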